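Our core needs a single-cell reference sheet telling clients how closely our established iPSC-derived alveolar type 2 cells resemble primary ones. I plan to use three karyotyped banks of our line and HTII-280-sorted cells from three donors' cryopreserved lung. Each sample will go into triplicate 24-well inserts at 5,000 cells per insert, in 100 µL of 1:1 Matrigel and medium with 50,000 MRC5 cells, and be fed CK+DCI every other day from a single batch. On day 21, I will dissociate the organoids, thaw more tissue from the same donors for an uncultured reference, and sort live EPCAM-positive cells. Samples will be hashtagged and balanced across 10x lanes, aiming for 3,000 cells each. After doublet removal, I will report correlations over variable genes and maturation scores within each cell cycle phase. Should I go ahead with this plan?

Clients will read this sheet as a description of the cells we supply, so I need to be sure those are the cells I sequence. Established iPSC-derived type 2 cells normally grow in CK+DCI without feeders. The MRC5 cells are there because the primary cells need support, and giving them to both only looks neutral.

At ten fibroblasts per epithelial cell, the feeders will initially dominate both what is taken out of the medium and what is secreted into it. With none, our line would see the defined factors it was established in. With 50,000 for three weeks, it shares nutrients and receives stromal signals, possibly including TGF-beta, that could lower surfactant gene expression or push some cells towards a KRT8/KRT17 transitional state. I am unsure how large that shift would be, and it could even favour maturation. Either way, every cultured sample has feeders, so I could not separate their effect from a property of the line. Sorting on EPCAM removes the fibroblasts but leaves their influence.

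Crowding by day 21 worries me less, since 50 epithelial cells per microlitre is sparse seeding and feeding is regular. Faster cycling could make our line look immature, but scoring within each phase largely handles that. Balanced hashtagging covers lane effects, and 3,000 cells per sample is ample for broad comparisons. The uncultured reference will include airway and type 1 cells, but ordinary annotation will let me pick out its type 2 cells, and matched donors will show how far the primary cultures have drifted.

I will go ahead with one added arm: the same three banks grown without feeders at our usual density and passage interval, using the same medium batch and timed for the same harvest and lanes. That arm will supply the sheet's headline comparison with primary cells, with the co-culture results labelled separately.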